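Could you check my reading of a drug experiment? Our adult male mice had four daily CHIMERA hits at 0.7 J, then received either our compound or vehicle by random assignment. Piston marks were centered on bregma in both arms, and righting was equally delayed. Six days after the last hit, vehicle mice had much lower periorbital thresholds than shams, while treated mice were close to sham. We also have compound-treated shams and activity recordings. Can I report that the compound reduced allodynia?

Yes, provided the direct comparison with vehicle and the usual behavioral checks support it.

Normal thresholds after delayed righting deserve suspicion when a group may have been struck too far forward. A shift of about 5 mm can preserve the loss of consciousness while producing little allodynia, which could pass for protection. Your marks put both arms over bregma, and your vehicle mice developed the phenotype, so you can analyze this as an ordinary treatment experiment.

Use one threshold per mouse and fit threshold = baseline + injury + treatment + injury × treatment. Report the difference between treated and vehicle mice within the injured groups, with its 95% confidence interval. That contrast carries your claim, since a nonsignificant difference from sham would not establish recovery.

Next, use the treated shams and the interaction to judge whether the compound raises thresholds regardless of injury. Check the activity recordings for sedation, which can suppress withdrawal. If the contrast is clear and movement is normal, report reduced periorbital allodynia in males at day six.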